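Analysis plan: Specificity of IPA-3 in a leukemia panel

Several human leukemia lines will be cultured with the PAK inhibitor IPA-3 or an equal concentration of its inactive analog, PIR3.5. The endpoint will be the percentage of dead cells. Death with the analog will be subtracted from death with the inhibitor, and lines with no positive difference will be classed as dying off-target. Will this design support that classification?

It will not, because the compounds need not share side effects. PIR3.5 is mild in most leukemia lines, but at 20 μM for 48 hours it kills about 90% of HL-60 cells, for unknown reasons, whereas IPA-3 kills about 30%.

We will therefore split each line into vehicle, PIR3.5 and IPA-3 at one density. Where the analog stays near vehicle, it is usable, without proving PAK dependence. Where it kills substantially, we will set it aside, subtract nothing, and classify the mechanism as open instead of off-target.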